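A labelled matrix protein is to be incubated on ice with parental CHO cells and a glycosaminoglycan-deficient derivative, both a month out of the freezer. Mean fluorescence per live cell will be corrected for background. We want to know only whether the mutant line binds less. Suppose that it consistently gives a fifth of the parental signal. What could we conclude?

Unequal endocytosis is the obvious objection, but incubation on ice suppresses uptake.

Less obviously, a line defined by a defect will have multiplied for weeks without inspection. Any members free of the defect may become commoner, drawing the population towards normal behaviour. In deficient CHO stocks, even at low passage, cells bearing heparan sulfate can become the majority in that time. Equal binding would therefore be inconclusive until cells had been stained individually and any mixture subcloned.

Consider the direction of that error, however. If a fraction f of the mutant culture binds like the parent, the measured difference is (1 − f) times the true one. Mixing can shrink a gap but cannot create one, and our question concerns only whether a gap exists. We can report that the mutant line binds less, as expected if glycosaminoglycans contribute.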